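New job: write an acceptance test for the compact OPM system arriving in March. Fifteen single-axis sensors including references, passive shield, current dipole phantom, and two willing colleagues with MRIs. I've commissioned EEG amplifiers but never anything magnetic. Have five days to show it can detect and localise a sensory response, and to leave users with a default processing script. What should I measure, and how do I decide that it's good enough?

I'd work from empty shield to phantom to people, using median nerve stimulation as the sensory test. Agree pass criteria with the supplier beforehand. The figures below are starting points for typical rubidium sensors, and the contract takes precedence.

- On day one, degauss if possible, measure residual field and drift, and record the empty shield, including overnight. Look for noise below about 20 to 30 fT per root hertz from 10 to 100 Hz, excluding mains, with no saturation. Switch on each peripheral in turn to catch interference.
- On day two, use the phantom to check channel mapping, polarity, gain, linearity and trigger delay. Drive it at about 20 Hz and 10 to 100 nAm in several positions, then sweep frequency for bandwidth. Aim for gains within 5%, localisation within 5 mm and goodness of fit above 95%.
- On day three, record both colleagues, with twelve sensors around C3 covering both field extrema and three orthogonal references. Give 500 pulses of 0.2 ms at the right wrist, at about 2 Hz and just above thumb twitch. Require a response near 20 ms after correcting for delay, at least five times the baseline standard deviation, localising within about 10 to 15 mm of the postcentral hand area.
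- On day four, remount, coregister and repeat, aiming for agreement within 10 mm and 2 ms. Include a run without a participant but with the stimulator driving a dummy load, to exclude artefact.
- On day five, have a user run your script unaided, and keep the afternoon for retests.

In MNE-Python or FieldTrip, the script should remove bad channels, filter from 2 to 150 Hz, notch mains, regress references, apply first-order homogeneous field correction, reject artefacts, average and fit a dipole. The correction removes substantial signal from small arrays, but in a passive shield it can remove proportionally more noise. Apply the same projection to the lead field, and whiten at rank nine for twelve good channels. If electrical artefact is troublesome, use pneumatic finger taps and expect a later, broader response.

The correction may hurt if interference is weak, so process day three's data with and without it, using identical channels and trials. Keep it as the default if sensor and source signal-to-noise ratios improve and the dipole stays near the central sulcus, then confirm on day four's data.

Unlike EEG, sensor orientation matters greatly, so if the phantom passes and people fail, check coregistration and movement first. Prepare the head models and approvals before March.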